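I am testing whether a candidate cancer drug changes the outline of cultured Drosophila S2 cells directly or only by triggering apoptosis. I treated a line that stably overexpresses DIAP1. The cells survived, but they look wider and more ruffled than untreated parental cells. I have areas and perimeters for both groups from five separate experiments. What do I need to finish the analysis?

Image the DIAP1 line with vehicle alone, alongside treated DIAP1 cells and both parental conditions. DIAP1 itself can enlarge fly gut stem cells, where bigger cells are more convoluted, so your ruffles might need no drug. Whether S2 cells respond similarly needs checking.

Credit the drug only with widening beyond the DIAP1 vehicle baseline, and treat equal widening as inconclusive. Then plot 4π × area/perimeter² against area. If they are related, compare similarly sized cells, using experiments as replicates. Extra ruffling at matched size, undiminished by DIAP1, argues against apoptosis as the main cause.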